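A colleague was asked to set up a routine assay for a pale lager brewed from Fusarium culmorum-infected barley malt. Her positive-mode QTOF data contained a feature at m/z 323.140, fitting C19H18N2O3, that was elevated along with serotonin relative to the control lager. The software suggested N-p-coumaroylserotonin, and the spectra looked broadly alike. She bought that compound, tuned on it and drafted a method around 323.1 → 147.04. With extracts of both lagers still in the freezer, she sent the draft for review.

As drafted, this method could report the marker as absent from beer that contains it. In beer from such malt, the 323.140 feature can be an isomer of coumaroylserotonin that gives cinnamoyl at m/z 131.050 instead of coumaroyl at 147.044. The oxygen missing from its acyl half sits on its amine half, so the precursor mass is identical. Elevated serotonin and a broadly similar spectrum are compatible with either compound.

The essential correction is to take the transitions from the lager's own spectrum.

1. Reopen that spectrum, find the acyl ion and subtract it from 323.139. An ion at 131.049 leaves 192.090, indicating cinnamoyl with oxygenated serotonin or an isomer. An ion at 147.044 leaves 176.095, indicating coumaroyl with serotonin. An ion at 163.039 leaves 160.100, indicating caffeoyl with tryptamine.
2. If it is cinnamoyl, make 323.1 → 131.05 the main transition and test 103.05 and 77.04 as qualifiers. Optimize collision energies on the infected-lager extract, keeping the 147.04 channel during development.
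3. Search for relatives with the same acyl group. Tentative cinnamoylserotonin may elute slightly later at 307.144, giving the same three fragments and an amine ion at 177.103 through loss of 130.042.
4. Spike the purchased standard into the extract. A separate peak with a different acyl ion excludes it as the marker.
5. Confirm that the new transitions coelute with the original feature and are elevated over the control lager.

If these checks hold, the report should say "putative oxygenated cinnamoyl-serotonin derivative" and give relative responses until a matching standard is available. The fragments do not establish the amine's structure or its oxygen positions. Evidence for this marker covers very little barley and fungal diversity, so she should read the acyl ion again whenever the material changes.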